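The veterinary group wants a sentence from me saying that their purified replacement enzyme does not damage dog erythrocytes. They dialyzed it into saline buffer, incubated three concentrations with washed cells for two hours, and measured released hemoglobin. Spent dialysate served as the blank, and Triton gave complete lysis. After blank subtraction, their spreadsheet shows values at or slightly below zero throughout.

Those negative values bother me. Dialysate matches the salts nicely, but it contains essentially no protein, and washed cells can break down in such a medium. The enzyme may shield them from this. If so, the spreadsheet subtracts more background than the enzyme wells ever had, and weak damage disappears in the arithmetic. For now I can write only that lysis did not exceed dialysate.

I'll ask for a rerun with bovine serum albumin (BSA) dissolved in that dialysate at each enzyme molarity, plus a mass-matched set if the molecular weights are far apart. Enzyme, BSA, dialysate and Triton wells should share a plate, with a time-zero sample to show how much hemoglobin escapes during incubation.

Using supernatant absorbance A, I'll calculate percent lysis at each dose as 100 × (A_enzyme − A_BSA) / (A_Triton − A_BSA) and give dialysate its own column. A small positive value could just mean that the enzyme protects less well than albumin. Before calling it damage, I'd want a dose response and a comparison with a second inert protein.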